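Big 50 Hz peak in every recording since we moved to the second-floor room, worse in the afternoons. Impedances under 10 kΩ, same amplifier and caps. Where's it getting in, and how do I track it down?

My best bet is mains pickup from nearby wiring or equipment that works harder after lunch, such as air conditioning, possibly behind a wall or under the floor. Next come a poorly earthed socket or ground loop, then lights and chargers. Low impedances won't fully protect you from these.

One afternoon, put the electrodes, including reference and ground, in saline where the head would be and watch the live spectrum. Run the amplifier and laptop on battery if possible, disconnecting all cables to mains equipment. If the peak collapses, reconnect one cable at a time. Fix a loop with one shared outlet or isolated trigger and USB connections, and have an electrician check the earth. Never disconnect a protective earth.

If the peak stays, switch off the air conditioning and lights and unplug other devices one by one, then move the setup around the room. A peak that grows near a wall or the floor suggests hidden wiring or a neighbour's equipment, so ask facilities what runs there. Moving the chair a metre or two and bundling the leads often does it.

If saline looks clean, repeat with a volunteer, checking ground and reference and matching impedances. As a fallback, ZapLine or a notch filter will usually rescue recordings, provided your frequencies of interest aren't near 50 Hz.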